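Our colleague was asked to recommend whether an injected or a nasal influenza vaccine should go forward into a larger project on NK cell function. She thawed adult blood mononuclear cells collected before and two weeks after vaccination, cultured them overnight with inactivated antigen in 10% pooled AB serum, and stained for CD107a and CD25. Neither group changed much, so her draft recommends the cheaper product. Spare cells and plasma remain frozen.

The recommendation is premature. Influenza IgG in the pool already supports both markers, so they barely move at constant serum. CD25 also depends on type I interferon, but not detectably on IL-2, making it a poor gauge of T cell help.

She should measure CD107a on the same baseline cells with each donor's pre- and post-vaccination plasma, separately for each vaccine. For cellular changes, she should measure IFN-γ in intact and protein G-depleted portions of one serum lot, stratified by cytomegalovirus status. Plasma can raise CD107a after injection, but laboratories disagree, so she must check the direction before choosing.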